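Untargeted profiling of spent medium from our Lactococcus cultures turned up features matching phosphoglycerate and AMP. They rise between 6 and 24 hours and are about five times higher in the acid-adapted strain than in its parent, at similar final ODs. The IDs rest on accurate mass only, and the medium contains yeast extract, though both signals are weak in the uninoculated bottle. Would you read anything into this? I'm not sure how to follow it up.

My best bet is that the acid-adapted strain lyses or leaks more. Both compounds are normally intracellular, and starved lactococci hold a substantial phosphoglycerate pool, so their appearance together late in culture fits. Similar final ODs don't exclude this, since a few percent lysis barely changes OD and permeabilised cells still scatter light. Alternatively, the adapted strain may have larger pools with the same leakage. The weak blank argues against simple medium background, although bacterial enzymes could release AMP from yeast extract RNA.

Confirm the identities first, using your existing samples. Run AMP and 2- and 3-phosphoglycerate standards, compare retention times and MS/MS, and spike them into both strains' media, which also reveals differences in ion suppression. AMP shares its formula with dGMP and with 2'- and 3'-AMP from RNA breakdown, and it can form from ADP or ATP in the source. Also search your data for PEP, NAD and sugar phosphates, since a parallel rise would support general leakage.

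If the IDs hold, grow three cultures of each strain alongside incubated blank medium, sampling at 6, 12 and 24 hours and recording pH and OD. Spin gently and filter the supernatants before freezing, so that stray cells don't burst into them. Check the cells with propidium iodide, and assay fresh supernatant for a cytoplasmic enzyme such as PepX or lactate dehydrogenase. A fully disrupted culture gives you a scale for percent lysis, and a little of that lysate incubated in spent medium shows whether the acid destroys your marker.

More released enzyme or stained cells in the adapted strain would point to lysis or membrane damage. If the strains look alike, measure their intracellular pools after fast filtration and cold extraction. I'd wait for that result before linking the difference to metabolic adaptation.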